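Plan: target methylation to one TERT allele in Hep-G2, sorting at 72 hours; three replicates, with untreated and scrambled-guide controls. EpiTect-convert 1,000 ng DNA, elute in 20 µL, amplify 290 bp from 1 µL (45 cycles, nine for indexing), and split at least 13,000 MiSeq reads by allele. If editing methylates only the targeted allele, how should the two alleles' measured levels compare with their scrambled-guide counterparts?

The targeted allele should show higher methylation than the same allele in scrambled-guide cells, while the other allele should stay close to its scrambled-guide level.

With 45 cycles, could copies of a few molecules dominate the reads? That would require very few amplifiable templates. One microlitre of eluate represents 50 ng of input, or roughly 7,500 copies of each allele. Even if only 1–10% survive conversion and cleanup intact across 290 bp, about 75–750 per allele remain. That gives a sampling error of roughly two to six percentage points per reaction at worst-case intermediate methylation, and averaging three replicates reduces it further. The late cycles copy an already large pool, so they add little random distortion. Many of the 13,000 reads will be duplicates, but they represent enough original molecules to resolve a substantial gain.

For each allele, subtract its scrambled-guide value within each replicate, which accounts for methylation caused by transfection and the editor alone. Expect a consistent positive difference for the targeted allele and approximately zero for the other.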